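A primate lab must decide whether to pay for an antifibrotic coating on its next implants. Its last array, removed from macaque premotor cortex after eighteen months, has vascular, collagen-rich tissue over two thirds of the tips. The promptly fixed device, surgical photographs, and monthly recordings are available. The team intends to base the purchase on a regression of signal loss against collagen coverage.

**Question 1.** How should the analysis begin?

**Answer.** Match the tissue's vessels to the photograph of the cortex taken before insertion. Collect second-harmonic stacks across the uncleaned array, inspect the base, shanks, and tips from the side, and trace vessels from the tip face. Position the electrode grid using the photograph of the implanted device. Flip the tracing, because the views are mirror images, and lay it over the earlier photograph.

Vessels following the same routes identify original pia. This membrane can come out with an array and cover tips it never covered in life. It contains collagen throughout, so masking vessels would still leave false fibrosis in the regression. Support for the matching test is limited, so verify that sliding or turning the overlay spoils the agreement.

**Question 2.** If the vessels match, should the team conclude that those tips never entered the brain?

**Answer.** No, the team must first examine those electrodes' recordings. Large spikes support tips having reached cortex, with the membrane moving during extraction. Late sessions matter because meningeal growth can raise an initially well-seated array. If recordings were poor, failed penetration and later displacement both remain possible. The distinction affects spending, since a coating would not correct faulty insertion.

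**Question 3.** What should go into the regression and the purchasing decision?

**Answer.** Only tissue with separate evidence of new growth should count as fibrosis. Add a nuclear stain and look for densely cellular collagen that extends down the shanks from the base and lacks distinct vessels. That appearance is suggestive, and it can occur alongside pia.

Record adherent tissue at each electrode as pial, probably fibrotic, or unresolved. Remove pial tissue from the fibrosis measure, then fit the regression with and without unresolved electrodes. If the conclusion changes, it cannot justify the purchase. If no vessels can be traced, report the tissue's origin and position in vivo as undetermined.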